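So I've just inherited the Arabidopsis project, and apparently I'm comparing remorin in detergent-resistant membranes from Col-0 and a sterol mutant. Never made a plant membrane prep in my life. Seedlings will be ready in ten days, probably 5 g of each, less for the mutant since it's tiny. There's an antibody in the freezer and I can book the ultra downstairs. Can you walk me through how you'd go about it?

I'd make microsomes, extract them with cold Triton and float the resistant membranes on sucrose. Two-phase purified plasma membrane is cleaner, but save that for when you have 20 g or more. This week, rehearse on spare Col-0 and check that the antibody recognises Arabidopsis remorin, which usually runs around 30 to 40 kDa.

Keeping everything cold, grind in 3 to 4 ml per gram of 50 mM HEPES pH 7.5, 330 mM sucrose, 5 mM EDTA and 0.6% PVPP, with fresh 5 mM DTT and protease inhibitors. Filter through Miracloth, clear at 10,000 g for 15 minutes, then pellet at 100,000 g for an hour. Resuspend in TNE (25 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA) and measure protein. Expect a few milligrams at best. You can freeze aliquots at −80°C here.

Match the detergent-to-protein ratio exactly, letting the mutant set the amount. Start with 500 µg protein in 0.5 ml of 1% Triton X-100 (10:1 by weight) for 30 minutes on ice, and try 5:1 and 15:1 in your rehearsal. Save some input, bring the rest to 48% sucrose, and overlay with 35%, 30% and 5% in TNE. Spin in a swinging-bucket rotor at about 150,000 g for 16 to 18 hours at 4°C, getting someone to check your tubes and balancing first. Resistant membranes collect around the upper interfaces, though you may see no band.

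Take ten equal fractions from the top, plus the pellet, precipitate with TCA and blot equal proportions. Report floating remorin as a percentage of the total recovered, since equal protein loading can hide a loss. Compare inputs too, and include a no-detergent gradient to confirm that the mutant's membranes float normally. Col-0 microsomes treated with 20 to 30 mM methyl-β-cyclodextrin make a useful sterol-depleted control.

If remorin floats almost completely in both genotypes, cold extraction may be hiding a weaker association. Try a few warmer extractions on Col-0 aliquots, starting around 20°C (plant membranes may need something different), then compare both at the temperature where remorin just begins to dissolve.

You'll want three independently grown batches, so sow more now, with extra mutant plates. Any difference shows altered detergent resistance, and claiming altered nanodomains would take imaging.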